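A genetic driver is meant to let sleep researchers switch on chosen neurons in a fly's brain. But some "brain" drivers also operate in the nerve cord. Extra sleep followed by less sleep can then look like one self-correcting process, although the later drop probably comes from the cord.

Immunologists use surface proteins for similar addressing. A combination that mostly denotes conventional helper T cells in blood can, in breast tumours, select cells resembling the regulatory kind, and so blur the two lineages. In each case the address has more occupants than the original survey found, and one of them is held responsible for all.

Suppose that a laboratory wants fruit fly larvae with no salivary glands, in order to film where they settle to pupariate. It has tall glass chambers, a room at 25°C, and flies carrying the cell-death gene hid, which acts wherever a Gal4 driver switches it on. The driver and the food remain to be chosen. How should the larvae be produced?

The tempting address is a driver catalogued as gland-specific, and its other occupants would be any tissues that the catalogue omits. Since the message being delivered is lethal, one vital tissue is enough to end the experiment. Indeed, AB1, C147, T155 and 34B all yield no surviving larvae with hid, probably for this reason, making the glands seem more necessary than they are.

The solution could not be guessed from the analogy. A heat-shock driver, GawB-derived hsp70-Gal4, is active in larval glands without any heating. The laboratory should verify that pattern with a fluorescent reporter in each instar, then cross the line to UAS-hid. Chambers must stay below 30°C, even under filming lamps, or the driver may switch on throughout the body. On fresh, moist paste of roughly equal parts dry yeast and water, the larvae can pupariate, and a sample should be inspected to confirm that their glands are gone.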